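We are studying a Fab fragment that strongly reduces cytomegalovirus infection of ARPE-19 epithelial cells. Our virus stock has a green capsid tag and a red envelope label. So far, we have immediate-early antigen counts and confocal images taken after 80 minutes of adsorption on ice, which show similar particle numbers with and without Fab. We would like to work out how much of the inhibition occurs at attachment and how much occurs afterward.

Add a binding measurement at 37°C, and score penetration within it. The reason follows from the route a capsid takes.

A virion tethers, attaches firmly, and then penetrates. Images taken on ice may capture only tethering, so equal counts leave the second step untested.

Let N be the particles retained per warm cell and f the fraction that penetrate. Delivered capsids equal N × f. Defining A = N(Fab)/N(control) and P = f(Fab)/f(control) gives relative delivery of roughly A × P. Relying on ice silently sets A to one. If A were really one half, that twofold loss would be wrongly credited to later events.

To measure the terms, preincubate virus with Fab, inactive Fab or buffer for two hours at 37°C. Apply it to warm cells for 20 minutes, substitute medium containing the same treatment, and fix 100 minutes afterward. All green particles, inside or outside, count toward N. The fraction lacking red is f. Check earlier times, since degradation also lowers N.

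Run cold binding and infection from the same mixtures. Infection far below A × P leaves part of the block unexplained.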